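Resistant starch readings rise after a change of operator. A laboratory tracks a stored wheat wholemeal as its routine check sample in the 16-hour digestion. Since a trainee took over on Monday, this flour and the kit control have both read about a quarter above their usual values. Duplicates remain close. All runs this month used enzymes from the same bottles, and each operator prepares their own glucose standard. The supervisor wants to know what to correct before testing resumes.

Treat this as an ordinary calibration or handling fault, starting with the glucose standard.

A jump in wholemeal readings can come from a change of pancreatic α-amylase lot. That can double results while leaving kit controls and purified starch nearly untouched, and it affects flours unevenly, so even ratios within a run may change. Here, however, the enzymes came from the same bottles throughout, and the control rose in step with the flour. There is no reason to order a second lot to explain this fault.

1. Read the trainee's glucose standard against a fresh or certified one. A weak standard inflates every calculated result by the same proportion.
2. Check the reagent blank, pipettes, final volumes and the dilution and moisture entries in the worksheet.
3. If those are correct, watch a run and confirm incubation time, temperature, shaking and pellet washing.
4. Fix the fault, then have both operators assay the check flour and the control.

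Resume testing when both materials are back within their usual limits, and repeat any samples measured since Monday.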